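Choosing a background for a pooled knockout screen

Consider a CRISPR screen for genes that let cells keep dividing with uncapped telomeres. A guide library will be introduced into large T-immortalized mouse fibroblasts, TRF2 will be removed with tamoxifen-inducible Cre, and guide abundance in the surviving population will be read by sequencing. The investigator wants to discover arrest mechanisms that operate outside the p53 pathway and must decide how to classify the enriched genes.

Most people would begin by calling every hit p53-independent, reasoning that large T has already taken that pathway out of play. Yet large T mouse fibroblasts induce the p53 target set after TRF2 deletion, with Cdkn1a among the most upregulated genes, and they cease to proliferate. The screen therefore selects among cells in which the supposedly excluded genes are responding. Guide counts record which cells multiplied, and cannot by themselves show which transcripts were induced along the way.

A small expression pilot should come before the library.

First, set up the actual screening line with and without tamoxifen. Include tamoxifen-treated cells that carry Cre but no floxed allele, so that effects of the recombinase can be separated from those of uncapping.

Second, harvest about seven days after induction and verify the deletion. Timing matters, because a much later sample may be dominated by cells that escaped recombination.

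Third, measure Cdkn1a, Mdm2 and Gdf15 by quantitative PCR in triplicate. Normalize to stable reference genes and compare the deleted cultures with each control. Where RNA-seq is available, one can instead test for enrichment of the Hallmark p53 set and inspect those three genes.

Fourth, read the genes as a group. A joint rise, which is the expected outcome here, means that the line must not be treated as p53-null. It does not establish that p53 is working at full strength or that p53 causes the arrest. If an important candidate fails to score and partial p53 activity could matter, that candidate can be retested in nonimmortalized cells. Should the targets remain flat despite a verified deletion, questions about the p53 response should move to primary cells.

For this screen, run the pilot first, keep the guides against Trp53 and Cdkn1a in the library, and classify hits as p53-independent only after testing that directly.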